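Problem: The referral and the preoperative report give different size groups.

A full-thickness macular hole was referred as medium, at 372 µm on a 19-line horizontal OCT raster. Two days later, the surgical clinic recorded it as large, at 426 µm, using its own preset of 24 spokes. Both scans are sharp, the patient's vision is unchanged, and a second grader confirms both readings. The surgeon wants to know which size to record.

Likely cause: The raster cut across an oval hole's long axis. Minimum linear diameter is the smallest gap in the meridian where the hole is broadest, and in roughly three quarters of cases that meridian is tilted away from horizontal. A deficit near 50 µm is ordinary for standard rasters and often drops borderline holes into the lower group. Rereading cannot remove it, and denser rasters probably only reduce it.

Check: Confirm that the spokes cross at the hole's center, and rescan if they do not. Set the display to 1:1 µm, select the broadest meridian, and measure its smallest gap parallel to the pigment epithelium, ignoring any operculum. Divide the perpendicular gap by this width. A result well below one supports an oval shape.

Action: If 426 µm holds, record "large, radial scan" and add nothing. Retain 372 µm, labeled as horizontal, for protocols or trial comparisons based on that mode.

Limits: The typical deficit is not well established across devices, so verify it by averaging paired differences on yours. Better outcome prediction from radial sizing remains unproven.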